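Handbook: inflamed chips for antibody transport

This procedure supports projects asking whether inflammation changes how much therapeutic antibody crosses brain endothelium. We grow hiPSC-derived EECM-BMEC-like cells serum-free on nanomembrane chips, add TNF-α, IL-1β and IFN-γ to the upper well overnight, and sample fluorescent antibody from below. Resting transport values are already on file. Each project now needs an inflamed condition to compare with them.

1. Titrate first, at 0, 1, 10, 25, 50 and 100 pg/ml per cytokine, because customary ng/ml doses can strip these monolayers. Expect activation near 10 pg/ml, mostly disrupted barriers at 25, and cell loss from 50.
2. Scan each entire live membrane by phase contrast before adding antibody, because passage through holes would masquerade as transport.
3. Begin transport work near 10 pg/ml once ICAM-1 confirms activation and lucifer yellow shows little leak. These doses come from one line on one platform, so your pilot decides.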